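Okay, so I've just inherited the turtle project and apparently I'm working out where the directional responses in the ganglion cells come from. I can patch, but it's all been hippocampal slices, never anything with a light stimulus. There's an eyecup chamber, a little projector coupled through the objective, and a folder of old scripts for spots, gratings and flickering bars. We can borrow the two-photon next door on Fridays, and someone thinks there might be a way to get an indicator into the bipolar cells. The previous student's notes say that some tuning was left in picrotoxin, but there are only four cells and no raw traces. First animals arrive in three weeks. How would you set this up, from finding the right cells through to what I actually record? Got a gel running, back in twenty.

I'd find directional cells by their spikes, then patch them to ask whether excitation, inhibition or both are tuned. Leave bipolar imaging until you've seen tuned excitation, and treat the picrotoxin note as a lead to retest.

Before the animals arrive, focus the projector at the retinal plane, measure microns per pixel, linearize its output, and record a photodiode alongside your amplifier. Check the old scripts' directions through the objective, since optics flip images. Arrange training in turtle euthanasia too, because their anoxia tolerance makes it specialized.

Dissect under dim light, mark orientation, and superfuse carbogenated turtle Ringer at room temperature, around 3 to 5 mL/min. Eyecups block transmitted light, so use oblique infrared illumination or switch to a flat mount. Vitreous and the inner limiting membrane will be your main obstacles: remove the former thoroughly and tear the latter with a spare pipette.

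Screen in loose patch, expecting only a minority to be directional. Centre with spots, then run bars in eight shuffled directions, five repeats each, starting around 500 µm/s. Keep cells with a repeatable index above about 0.3, calculated as preferred minus null over their sum.

Repatch with a 5 to 7 MΩ pipette containing caesium internal, QX-314 and dye, matched to your Ringer's osmolarity. Repeat the bars near −65 mV for excitation and 0 mV for inhibition, correcting for junction potential. Stronger null-direction inhibition suggests the classic mechanism. Tuned excitation suggests an upstream contribution, though poor clamp can mimic it. Add ten minutes of flickering bars to look for timing gradients across the field. Even without one, untuned bipolar inputs could in principle create a preference through differences in receptive field size, orientation or surround, which the summed current hides.

In separate loose-patch recordings, try baseline, 100 µM picrotoxin and washout, aiming for ten cells across several animals. Include low contrast, since disinhibited responses can saturate. If tuning survives, add 1 µM strychnine to test glycine. Persistence in both would make bipolar imaging worth the effort. You would test individual terminals with moving bars, then map their field shapes and timing with flickering bars, looking for changes along the cell's preferred axis. Meanwhile, Fridays are ideal for imaging your filled cells.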